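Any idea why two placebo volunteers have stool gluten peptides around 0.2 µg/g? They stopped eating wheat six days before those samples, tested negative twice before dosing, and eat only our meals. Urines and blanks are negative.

My best bet is leftover wheat from their usual diet. Excretion is intermittent, so peptides can reappear a week or more later, even after two negatives. Negative urines fit this, although urine often misses amounts that stool detects. A level of 0.2 µg/g could be old or fresh gluten, so check the alternatives too.

1. They may have eaten gluten in a study meal or an unreported extra. Compare their menus, ask without blame about snacks, drinks and supplements, and test shared foods, especially oats and sauces. Replace anything suspect.
2. The placebo could be contaminated or misallocated, particularly if the positives came one to three days after dosing. Assay retained doses, have someone independent check the dispensing log, and prepare placebos separately.
3. Stool background or handling carryover could give a weak signal, and buffer blanks exclude neither. Check whether these samples were weighed or plated beside strong positives, and use disposable spatulas.

The quickest check is to extract two fresh portions of each stool and run them with those volunteers' earlier negatives and their next samples. Clean repeats suggest handling or noise near the cutoff, although patchy stool can do this too, so homogenise well. A reproducible rise and fall points to ingestion, but doesn't date it.

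If nothing else turns up, record both as indeterminate, possibly from earlier wheat. Keep them in the main analysis, report the placebo positive rate and add a sensitivity analysis without them, leaving your cutoff unchanged. Late excretion could inflate your gluten arm too, so lengthen future run-ins (two weeks is a cautious guess) and still require negative stools.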